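Can a measurement be repeatable and still count the wrong thing? Consider free cysteine in cells. Analysts cap it with a reagent before mass spectrometry, but capping pulls more cysteine out of a reversible complex with pyruvate. The result includes both pools, so free cysteine can fall without the reading falling.

Run that assay twice and you collect the unwanted pool twice. Whenever something else feeds your signal, you overestimate the target, most severely when little of it is there.

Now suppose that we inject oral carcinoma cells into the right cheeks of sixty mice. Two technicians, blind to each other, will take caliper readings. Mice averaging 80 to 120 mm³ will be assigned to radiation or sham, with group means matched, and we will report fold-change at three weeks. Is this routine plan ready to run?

Ask what else feeds that signal. A small tumor sits inside muscle, and the jaws close around both. Tumor is our free cysteine, and muscle is our bound pool. Calipers release nothing, of course, but they too report the sum. We could enroll tumor-free mice and credit radiation with curing them, while matching means conceal unequal groups.

So it isn't ready. In the cheek, a reading near 100 mm³ often means almost no tumor, whichever technician takes it. Scan before allocation, using cone-beam CT with 0.2 mm voxels, and let software subtract the mirrored healthy side. Enroll above the imaging floor, randomize within blocks of imaged volume, and calculate ratios only between scans. If you have no scanner, the reasoned fallback is to randomize on a fixed day, compare later absolute volumes, and give up fold-change.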